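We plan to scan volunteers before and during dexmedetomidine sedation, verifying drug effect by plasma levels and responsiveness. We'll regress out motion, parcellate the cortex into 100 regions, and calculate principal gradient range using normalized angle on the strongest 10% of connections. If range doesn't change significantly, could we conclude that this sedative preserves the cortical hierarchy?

Reviewers will think first of underdosing, which your verification covers. The harder issue is that you'd be claiming sameness after removing many of the ways in which things can differ. Selecting the largest values and compressing their similarities can itself produce agreement.

Your analysis sees ten connections per region, so a reorganization among the rest could pass for preservation. In coarsely parcellated macaque data, these defaults can miss anaesthetic contraction, probably through reduced contrast. Whether they do so in people remains to be checked, but a null alone wouldn't support your claim.

The small body of macaque evidence points to kernel and density as the choices to vary, with alpha mattering little. Fix a primary analysis beforehand, perhaps cosine at 10%, using a higher density throughout if graphs fragment. Add normalized angle at 10%, 50% and 90%, and report them all. Argue for preserved range only if the standardized effects are small, with tight confidence intervals, across that whole set.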